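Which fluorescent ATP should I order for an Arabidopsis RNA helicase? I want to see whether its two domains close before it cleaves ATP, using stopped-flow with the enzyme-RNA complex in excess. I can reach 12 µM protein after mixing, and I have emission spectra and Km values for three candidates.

The usual choice is the brightest analog with a good Km, but that ignores the product. Escaping diphosphate dims, which can erase a small rise from closure.

Measure each diphosphate's binding to enzyme-RNA and calculate Kd = koff/kon. Among analogs that bind rapidly and are hydrolyzed, choose one with a product Kd far below 12 µM. Retention is roughly [E]/([E] + Kd), so aim near 1 µM.

If closure limits cleavage, their rates will match. Establish their order with identically labeled ATPγS, checking that it stays essentially uncleaved. A persisting slow phase supports a change before cleavage.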